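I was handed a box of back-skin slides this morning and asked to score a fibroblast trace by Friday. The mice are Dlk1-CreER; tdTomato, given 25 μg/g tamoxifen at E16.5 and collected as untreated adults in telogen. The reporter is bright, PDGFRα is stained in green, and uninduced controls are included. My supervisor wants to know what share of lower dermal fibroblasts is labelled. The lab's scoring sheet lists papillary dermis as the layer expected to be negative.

Can I trust that layer boundary with strong labelling? I would worry with Lrig1-CreER, because efficient E16.5 induction takes that label beyond the upper dermis into reticular fibroblasts and occasional Sca1+ cells among the fat. But these mice carry Dlk1-CreER, whose label should stay in the lower dermis of adult telogen skin. The sheet can stand. I will divide red PDGFRα+ cells by all PDGFRα+ cells for each compartment and mouse, keep papillary dermis as my expected negative, and check the uninduced slides for leakiness as usual.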